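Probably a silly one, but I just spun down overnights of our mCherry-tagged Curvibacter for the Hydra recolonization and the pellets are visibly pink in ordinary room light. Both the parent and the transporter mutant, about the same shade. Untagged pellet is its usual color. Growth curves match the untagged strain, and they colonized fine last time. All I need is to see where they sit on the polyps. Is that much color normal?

Yes, that's normal. Well-expressed mCherry absorbs enough green and yellow light to turn a pellet pink in room light, especially after an overnight, when the protein has had time to accumulate and mature.

With matching growth curves and good colonization last time, there's no sign that the tag is a burden, so wash, resuspend in Hydra medium and recolonize as usual. The brightness should make the cells easier to find.

When you image, start with low laser power or a short exposure so that neighboring cells don't saturate into one patch. A polyp carrying the untagged strain, viewed at the same settings, will show you what is autofluorescence, and skipping feeding for two or three days beforehand reduces background from Artemia in the gut.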